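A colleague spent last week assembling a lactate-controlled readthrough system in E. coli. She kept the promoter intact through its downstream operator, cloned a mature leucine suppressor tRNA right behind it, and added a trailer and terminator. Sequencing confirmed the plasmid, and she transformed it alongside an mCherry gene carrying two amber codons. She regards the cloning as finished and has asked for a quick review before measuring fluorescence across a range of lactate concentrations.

This plasmid may give background fluorescence at every concentration. Its transcript begins with operator RNA attached to the tRNA's 5′ end, and such an extension can eliminate suppressor activity. The design assumes that RNase P will trim it like a natural leader, which is unsafe.

She should keep the operator, since repression needs it, and rebuild the junction with a hammerhead ribozyme. The order becomes operator, hammerhead, mature tRNA, processable trailer and terminator. The hammerhead's 5′ arm must complement the first several tRNA bases, and its cut must land directly before the first of them, with no restriction site left between. Borrowing a native tRNA leader is a conceivable alternative, but it is untested.

Her existing plasmid makes a useful comparison. Before titrating, she should read fluorescence per optical density for both designs, with and without lactate. A constitutive suppressor will show whether the mCherry reporter works, and a catalytically dead hammerhead will show whether any rescue needs cleavage. The remedy is established for only one promoter and tRNA pairing, so that plate is worth running.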